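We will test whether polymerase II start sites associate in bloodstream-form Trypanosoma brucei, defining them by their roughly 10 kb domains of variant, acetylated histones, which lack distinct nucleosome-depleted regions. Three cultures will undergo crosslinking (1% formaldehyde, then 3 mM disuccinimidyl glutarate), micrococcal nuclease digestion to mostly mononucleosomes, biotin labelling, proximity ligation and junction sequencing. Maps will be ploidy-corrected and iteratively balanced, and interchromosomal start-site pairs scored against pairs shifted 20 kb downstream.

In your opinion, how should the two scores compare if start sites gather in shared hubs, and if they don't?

If start sites share hubs, their interchromosomal pairs should score clearly above the shifted pairs, giving a central peak in aggregate maps. If they don't, the scores should be about equal.

Could nuclease preference create that peak? More accessible start-site chromatin might yield more ligatable ends, but that would raise its contacts with all partners, which is the coverage bias that iterative balancing removes. These domains also span dozens of nucleosomes without distinct depleted regions, and digestion mostly to mononucleosomes limits the remaining differences. The 20 kb shift clears each 10 kb domain while preserving its chromosomal neighbourhood. An excess reproduced across the three cultures would therefore support spatial association of start sites.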